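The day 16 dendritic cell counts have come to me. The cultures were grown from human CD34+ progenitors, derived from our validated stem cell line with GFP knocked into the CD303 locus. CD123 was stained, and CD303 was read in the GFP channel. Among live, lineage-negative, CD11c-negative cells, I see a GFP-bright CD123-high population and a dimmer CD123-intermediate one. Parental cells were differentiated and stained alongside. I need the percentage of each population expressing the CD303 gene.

Dim CD303 on CD123-intermediate cells would worry me if it came from an antibody. Those cells can bind conjugates nonspecifically, probably through CD64, and I would then test human IgG plus a commercial Fc blocker before believing it. Here, though, the cells make the fluorescence themselves. There is no CD303 antibody to capture, so extra blocking has nothing to remove from that channel. I will set the GFP threshold on the matching parental populations, which accounts for autofluorescence and spillover, and report both reporter-positive percentages as usual.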